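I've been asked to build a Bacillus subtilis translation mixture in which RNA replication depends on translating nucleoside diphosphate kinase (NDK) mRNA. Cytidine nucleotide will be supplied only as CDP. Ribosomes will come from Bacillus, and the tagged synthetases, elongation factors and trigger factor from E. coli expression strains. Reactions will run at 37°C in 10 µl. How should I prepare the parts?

I'm testing for an activity using ingredients from cells that already have it. Whenever supplies bring in the thing being added, the control is partly treated and the addition looks feeble. Platelet lysate does this in glioblastoma cultures: it switches on interferon signalling by itself, probably shrinking responses to test compounds.

My equivalent would be host NDK. A 0.1% impurity in a micromolar protein is nanomolar enzyme, so replication could run without the mRNA, and I'd underrate the gene.

E. coli trigger factor can retain high NDK activity through stringent repurification. I can only suspect the Bacillus version, but translation doesn't require this chaperone, so I'll omit it. The remaining proteins get two stringent affinity passes. I'll try washing the ribosomes twice in buffer with 0.33 M KCl and 1% Triton X-100, checking that they still translate and allowing for lower yield. Then I'll assay each part for ATP formation from ADP and CTP, with a no-CTP control.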